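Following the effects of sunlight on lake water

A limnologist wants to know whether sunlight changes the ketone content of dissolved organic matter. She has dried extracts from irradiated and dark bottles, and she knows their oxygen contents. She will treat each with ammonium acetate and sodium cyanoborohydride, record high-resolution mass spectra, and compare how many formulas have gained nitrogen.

The usual approach floods both extracts with reagent, but labeling peaks and then declines, so overdosing can masquerade as ketone loss. A fivefold overshoot can roughly halve the nitrogen-containing signal. Evidence is limited, so test each extract at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents per oxygen, alongside reagent-free controls. Millimoles of oxygen equal sample milligrams times oxygen fraction, divided by 16. Compare the extracts where nitrogen-containing signal and extracted nitrogen both peak. For greater conversion, extend both reactions from 48 to 168 hours, accepting poorer carbon recovery.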